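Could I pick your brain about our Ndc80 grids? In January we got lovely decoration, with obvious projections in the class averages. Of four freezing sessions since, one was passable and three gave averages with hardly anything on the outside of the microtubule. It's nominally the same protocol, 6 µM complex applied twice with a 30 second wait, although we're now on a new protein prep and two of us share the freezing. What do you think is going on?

My best bet is the new protein prep, with less active complex or more salt reaching the grid. Ndc80 binding is very salt sensitive and cooperative, so a modest change can take you from coated to nearly bare. A more dilute stock brings more storage buffer with it at the same 6 µM, so calculate the final salt for both preps first. The basic N-terminal tail of Ndc80 is also easily clipped, which weakens binding while barely shifting the band. Intact mass will reveal that, and the fix is a fresh, fast prep with protease inhibitors.

Handling comes next, especially as one session was passable. Check who froze that day and whether the aliquot was freshly thawed. Then watch each other, looking at how much liquid remains between applications and how long the complex sits in low salt, where it tends to aggregate. Microtubules are less likely, unless that batch changed too, although too much polymer or free tubulin can soak up the complex. Pelleting and resuspending them to a fixed concentration deals with both.

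The quickest test is a pelleting assay in your exact freezing buffer, with 2 µM polymerized tubulin and 0.5, 1, 3 and 6 µM complex. Include a control without microtubules and any January protein you have left. If desalting rescues binding, it was the buffer. Pelleting without microtubules means aggregation, while soluble protein that still binds poorly points to clipping. If binding is normal, both of you should freeze from one aliquot in the same session.

For the next grids, desalt into BRB80 with 1 mM DTT just before use, spin hard for ten minutes, and measure the concentration afterwards. Apply it twice for 60 seconds at 6 and 12 µM, adding taxol if that is your stabilizer. Look at the raw images too, because Ndc80 can coat some tubes and leave their neighbors bare, so your poor sessions may contain a usable subset.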